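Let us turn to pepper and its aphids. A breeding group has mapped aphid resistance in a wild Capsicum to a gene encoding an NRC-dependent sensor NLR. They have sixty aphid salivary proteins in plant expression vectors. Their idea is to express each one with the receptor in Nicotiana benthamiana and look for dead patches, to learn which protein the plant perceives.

A dead patch means recognition only if it needs the salivary protein. A pepper sensor might activate N. benthamiana's own NRC helpers unprompted, giving sixty false positives, and a weaker promoter might not prevent it. The remedy is to exchange the helpers.

First, grow wild-type and nrc2/3/4 knockout plants, and clone the pepper NRCs and their N. benthamiana counterparts under 35S. If the pepper lines tolerate agroinfiltration, screen the library there and keep only proteins that kill resistant but not susceptible leaves.

Second, express the sensor alone in both N. benthamiana genotypes. If it is quiet and functional in wild type, screen there. Death in wild type only points to the resident helpers. Adding a pepper helper would not remove them, which is why you need the knockout.

Third, and most important, test every helper in the knockout with and without the sensor. Look for a pepper NRC that is quiet both ways, beginning with NRC2 if the sensor depends on NRC2. Coming from pepper does not guarantee this. An inactive helper would also be quiet, so show that yours supports a known compatible sensor and effector.

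Fourth, infiltrate knockout leaves with sensor, chosen helper and one salivary protein in every test spot. Begin at an OD600 of 0.2 and read the leaves after three days.

Fifth, check the controls. Sensor plus helper should stay green, while the known pair plus helper should die. Repeat each hit with an unrelated sensor and the same helper, expecting no death.

Finally, challenge stable transformants with aphids, because responding to an overexpressed protein does not establish protection.

The evidence for this approach is narrow and comes from Solanum, and the mechanism is unknown. Your sensor-only pilot tells you whether this pepper gene needs it.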